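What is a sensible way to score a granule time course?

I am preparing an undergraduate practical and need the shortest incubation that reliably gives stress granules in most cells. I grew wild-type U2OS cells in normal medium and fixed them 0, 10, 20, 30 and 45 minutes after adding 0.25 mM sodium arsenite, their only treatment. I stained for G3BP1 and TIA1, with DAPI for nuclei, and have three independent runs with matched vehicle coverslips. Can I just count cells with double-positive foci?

Yes, counting them against vehicle will answer your question.

Those markers can mislead when puncta appear after an unfamiliar treatment, particularly one affecting splicing, transcription or mRNA export. Madrasin puncta, for example, contain both proteins but lack eIF3b, eIF4B and RPS6 and resist cycloheximide and ISRIB. Splicing inhibitors can also suppress real granules, which goes unnoticed unless the cells are then stressed. Your cells received only arsenite, the standard inducer of canonical stress granules. There is no unfamiliar structure to identify and no pretreatment whose effect could be hidden, so proceed as usual.

1. Image all coverslips from a run with the same settings, avoiding saturation. Choose fields in the DAPI channel so that striking granules do not influence your selection.

2. Define a positive cell before scoring. One workable rule is at least three cytoplasmic foci containing both markers, above a fixed size and intensity threshold. Exclude dividing cells and those cut off by the image edge.

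3. Hide the sample names and score about a hundred or more cells per coverslip, spread across several fields.

4. Calculate 100 × positive cells / cells scored for each time in each run. Vehicle coverslips should be near zero. If they are not, check the health and handling of the cultures.

5. Plot the three runs separately along with their mean. The run is your replicate, because cells on one coverslip share their history.

6. Choose the earliest time at which a clear majority of cells is positive in every run. If that falls on the steep part of the curve, take the next time point so that small timing errors will not spoil the class.

Finally, check that the foci are easy to see on the teaching microscopes. You can call them stress granules in the handout.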